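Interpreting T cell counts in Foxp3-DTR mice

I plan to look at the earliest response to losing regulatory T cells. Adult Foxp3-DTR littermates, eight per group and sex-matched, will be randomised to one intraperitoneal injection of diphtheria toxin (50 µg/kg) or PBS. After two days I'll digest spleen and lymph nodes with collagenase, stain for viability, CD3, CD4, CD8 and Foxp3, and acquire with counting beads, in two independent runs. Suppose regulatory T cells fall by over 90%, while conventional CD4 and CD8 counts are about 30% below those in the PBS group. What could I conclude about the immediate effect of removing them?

If I ended up wrong despite clean controls, the obvious place to look would be the injection, because PBS cannot reveal what toxin does independently of the engineered receptor. The dose is roughly 1 µg per mouse. However, the mouse's own receptor binds toxin very poorly, leaving its cells thousands of times less sensitive. Killing nearly a third of ordinary T cells within two days of one standard dose is unlikely. A badly contaminated preparation could cause inflammatory lymphopenia, but nothing here suggests one. Toxin-treated wild-type mice would be a useful confirmation, and I would expect their counts to be normal.

Could the counting mislead me? Regulatory cells make up roughly 10 to 15% of CD4 cells, so their removal lowers the total, but I am counting Foxp3-negative cells against beads, and CD8 cells fall too. Beads cannot see losses during digestion, yet recovery would have to be about 30% worse specifically in depleted mice in both runs. That seems unlikely with identical handling, well before severe tissue inflammation.

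The remaining question is what a lower count means. Expansion after losing suppression takes several days, so an early dip does not contradict the later lymphoproliferation. Cells could have died or moved elsewhere, and spleen and nodes alone cannot distinguish those outcomes. Ablation also combines loss of regulatory function with the death of the regulatory cells themselves, which limits the mechanism I can claim without undermining the observation.

I would conclude that acute regulatory T cell ablation causes a real early fall of about 30% in conventional CD4 and CD8 numbers in spleen and lymph nodes. I would not yet call it cell death or whole-body depletion. Counts from blood, lung and liver, with apoptosis staining and a short time course, would address where the cells went.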